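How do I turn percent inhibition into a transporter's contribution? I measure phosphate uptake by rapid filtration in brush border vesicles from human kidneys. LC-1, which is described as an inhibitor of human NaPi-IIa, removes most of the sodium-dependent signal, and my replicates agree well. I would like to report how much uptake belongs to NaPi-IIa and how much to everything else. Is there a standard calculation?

The uptake that LC-1 removes is the sum of three transporters' activity: NaPi-IIa, NaPi-IIb, and NaPi-IIc. The last two together carry about 20–40% of sodium-dependent uptake in human vesicles, so calling it all NaPi-IIa puts you that many percentage points too high. Mice have very little NaPi-IIb/c activity in these membranes, so a mouse control would not warn you.

What you have now can be reported as total SLC34 activity. To break it down, you need a selective NaPi-IIa inhibitor such as BAY-767 as well.

1. Run dose curves for both compounds in your own vesicles, from 1 nM to 100 µM. Potency in cultured cells may not transfer. Expect the strongest block with 100 µM in the uptake solution, which is also as much as will dissolve.
2. Divide every preparation into vehicle, BAY-767, and LC-1 arms. Give each arm NaCl and KCl triplicates, holding DMSO at 1%.
3. Stop uptake while it is still linear. Ten seconds at 25°C and pH 7.4 is suitable.
4. Take NaCl minus KCl within each arm to get V (vehicle), S (BAY-767), and P (LC-1).
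5. For each donor, compute NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 uptake as 100 × P/V. Summarize by age group and sex.
6. Verify that V ≥ S ≥ P within error, and that both drugs leave sodium-independent phosphate uptake and sodium-dependent leucine uptake alone.

Look closely at whether your curves flatten. Too little block by BAY-767 shifts NaPi-IIa activity into the NaPi-IIb/c column, while cross-inhibition shifts activity the other way. Too little block by LC-1 enlarges the remainder. The selectivity evidence comes from expression systems, including an engineered NaPi-IIc, and any replacement drug needs testing on all three transporters at your dose.

Finally, these numbers cannot distinguish IIb from IIc, identify the remainder as PiT-1 or PiT-2, or quantify reabsorption in a living person.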